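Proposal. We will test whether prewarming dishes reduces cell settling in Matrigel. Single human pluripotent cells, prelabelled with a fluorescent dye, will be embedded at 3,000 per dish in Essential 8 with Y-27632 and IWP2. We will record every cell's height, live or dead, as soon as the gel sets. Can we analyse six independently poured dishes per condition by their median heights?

Review. Isolated cells in a bare-bones medium raise a familiar concern, since inadequate support can depress performance and distort a comparison. With this very recipe, cells can die despite ROCK inhibition, and seeding with 1% albumin plus 10 µM Y-27632 can restore survival to roughly that with 10% CloneR. Labs do not all agree, so a colony-counting project should test it.

To mislead you, though, those deaths would have to affect your measurement. You record positions immediately after setting and include dead cells. Whether a cell goes on to found a colony cannot change where it was trapped.

Keep the medium as proposed. Calculate one median height per dish, treat dishes as the replicates, and report the difference between conditions with a confidence interval.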